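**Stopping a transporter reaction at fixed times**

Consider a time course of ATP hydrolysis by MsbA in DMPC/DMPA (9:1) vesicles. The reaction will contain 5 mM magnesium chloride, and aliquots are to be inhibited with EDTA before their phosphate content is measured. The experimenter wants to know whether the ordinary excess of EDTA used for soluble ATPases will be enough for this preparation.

An inhibitor dose cannot always be transferred between preparations. The hydrophobic compound G907, which binds MsbA at a site accessible from the bilayer, acts at tenfold excess in POPE/POPG but must approach 300-fold to inhibit substantially in DMPC/DMPA. An inhibitor of that kind deserves parallel titrations in the customary lipids and a native-like mixture.

EDTA acts in the aqueous phase. It binds the magnesium required for hydrolysis and needs neither to enter the bilayer nor to occupy a pocket in the protein. Its dose is therefore set by the magnesium concentration, and comparing lipid mixtures would serve no purpose.

At each time point, mix an aliquot with an equal volume of ice-cold 40 mM EDTA at pH 8. This gives 20 mM chelator against 2.5 mM magnesium. Include a zero-time blank in which EDTA precedes ATP, and make the phosphate standards in the same final solution, so that any effect on colour development is shared. The conventional quench should be used, with the vesicles unchanged.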